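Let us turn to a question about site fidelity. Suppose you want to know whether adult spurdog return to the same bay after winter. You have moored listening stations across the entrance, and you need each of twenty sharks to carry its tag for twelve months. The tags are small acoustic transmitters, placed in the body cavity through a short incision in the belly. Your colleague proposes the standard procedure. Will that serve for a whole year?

You may remember that year-long tagging can go wrong in this species. That happens when a trailing satellite tag is wired through thin back muscle alone. The wires can migrate out in six months or so, which is why we anchor the front one in cartilage at the dorsal spine's base. But where is our transmitter? It lies inside the abdomen, with no wires through the back and nothing being towed. Your colleague is right. Implant it, close the incision, check that the shark has recovered, and release it as usual.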